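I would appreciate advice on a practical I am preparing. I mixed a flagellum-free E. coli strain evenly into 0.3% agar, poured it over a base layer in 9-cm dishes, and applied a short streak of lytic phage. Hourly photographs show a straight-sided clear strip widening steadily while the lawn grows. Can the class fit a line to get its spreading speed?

Such a strip forms as phage diffuse outward, infect neighboring cells, and multiply. Widening can be deceptive when a swimming front meets phage, because leftover attractant draws the flanks together farther on. Your cells have no flagella and cannot swim toward anything, so the ordinary fit and your present dishes are suitable.

Have students measure width at fixed positions, regress it on time, and halve the slope to obtain the speed of each edge. Use the interval when the lawn is growing, and estimate uncertainty from replicate plates.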